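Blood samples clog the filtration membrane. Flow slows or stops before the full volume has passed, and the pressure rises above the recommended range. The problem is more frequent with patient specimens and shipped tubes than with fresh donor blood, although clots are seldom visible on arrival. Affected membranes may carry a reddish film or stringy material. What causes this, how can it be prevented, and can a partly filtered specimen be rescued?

The likeliest cause is microclots of fibrin and platelets, which form with poor mixing or delay and are too small to see in the tube. Cancer patients' blood also clots more readily. Next come DNA released by dying granulocytes, then cells stiffened by cold or excess fixation.

To distinguish them, stain a blocked membrane with DAPI and examine it.

- A reddish mesh with little extracellular DNA suggests clotting. Discard the first 2 mL drawn, fill tubes completely and invert eight to ten times immediately.
- DAPI-bright strands indicate DNA. Filter EDTA blood within about four hours, or ship in preservative tubes compatible with the filter.
- Uniformly plugged pores suggest stiff or excessive cells. Ship at room temperature, time fixation exactly, and split specimens with high white counts between membranes.

Diluting blood at least 1:1 in PBS with 2 mM EDTA also helps.

Partial rescue is often possible. Stop without raising the pressure, which damages cells or forces them through. Recover the unfiltered blood, dilute it and use a fresh membrane. For DNA strands, wash out the EDTA and apply DNase I at 100 µg/mL for 15 minutes with magnesium and calcium. Established clots will not disperse, and straining them out can remove tumour clusters.

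Gently rinse and stain both membranes, report the combined count per volume actually filtered, and flag the result. If less than about half passed, request another draw.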